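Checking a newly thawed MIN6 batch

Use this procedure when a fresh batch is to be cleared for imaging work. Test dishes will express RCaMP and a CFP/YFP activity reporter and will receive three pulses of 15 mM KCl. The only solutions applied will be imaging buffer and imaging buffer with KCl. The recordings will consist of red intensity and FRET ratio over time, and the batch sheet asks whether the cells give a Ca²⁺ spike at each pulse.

The standard practice is to read spikes directly from RCaMP, and its weakness is that a drug can flatten the trace while spikes persist. H89 does this in KCl-pulsed MIN6 cells, and work with it requires parallel cells expressing RCaMP and high-affinity YC-Nano50 in place of the activity reporter. This batch check involves no drug. RCaMP detects KCl-evoked spikes in uninhibited MIN6 cells, and the sheet asks only whether they occur, so the standard practice is right.

1. Use the test dishes as transfected. RCaMP's red emission can be separated from CFP and YFP, so one dish provides both recordings.

2. Let the cells settle in imaging buffer, and choose a field with healthy cells expressing both sensors. Rounded or loosely attached cells tend to move during exchanges.

3. Set the red exposure well below the camera's limit, and record a steady baseline. The signal needs room to brighten, and each rise will be judged against this resting level.

4. Exchange the buffer once without adding KCl. This shows how much the handling itself shifts the signal.

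5. Apply 15 mM KCl and wash it out three times, noting the times. Allow recovery between pulses so that each response stands apart.

6. Subtract background and plot (F − F₀)/F₀ for each cell, where F is red intensity and F₀ is its baseline mean. This makes bright and dim cells easier to compare.

7. Mark each rise that starts with KCl, reverses on washing, and exceeds the shift in step 4. These criteria separate spikes from drift and handling.

8. If responses are missing, check the KCl solution, its delivery and the health of the cells, and repeat with a fresh dish. If RCaMP shows a spike at all three pulses, enter yes on the sheet and release the batch.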